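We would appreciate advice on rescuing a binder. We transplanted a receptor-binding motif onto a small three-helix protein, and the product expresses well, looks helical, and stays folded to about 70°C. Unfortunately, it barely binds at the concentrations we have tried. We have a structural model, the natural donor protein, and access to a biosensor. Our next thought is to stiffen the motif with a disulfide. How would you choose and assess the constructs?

Spread your disulfides over the bundle, and make sure one joins the far ends of the helices that lead into and out of the motif. A bond there can raise affinity more than tenfold and outperform one at the motif itself.

To see why, write apparent KD = intrinsic KD / f, with f the share of molecules in the shape the receptor accepts. Your folding data leave f unknown, because helices can slip or fan apart while staying helical. Restraining one end of a stiff helix could move whatever the other end carries. Working only beside the motif would miss that opportunity.

1. Establish what is achievable. In the donor, mutate the receptor contacts you did not transplant, and measure binding. If your design is already near that value, expect less from crosslinking.
2. Survey the whole model for interhelical pairs whose Cβ atoms lie about 3.5–4.5 Å apart and allow χ3 near ±90°. Drop any that replace receptor contacts or residues maintaining the motif's shape.
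3. Make three single-disulfide constructs: the distant, scaffold-only pair, one near the graft junctions, and one anchoring the motif to the remaining helix.
4. Use nonreducing gels and size exclusion to rule out linked dimers, whose avidity could imitate better affinity.
5. Test every construct alongside the parent, including any added just for storage. Start with 5 nM to 50 µM, then give each a twofold series centered on its estimated KD. Leave enough time to observe slow release.
6. Choose on affinity and off-rate, even if another construct melts higher. Compare the winner with your donor benchmark and, if possible, solve its structure with the receptor.

The evidence behind this advice is slim and the mechanism is unproven. It is enough to earn the distant pair a place in your panel, where direct comparison will show whether it helps your protein.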